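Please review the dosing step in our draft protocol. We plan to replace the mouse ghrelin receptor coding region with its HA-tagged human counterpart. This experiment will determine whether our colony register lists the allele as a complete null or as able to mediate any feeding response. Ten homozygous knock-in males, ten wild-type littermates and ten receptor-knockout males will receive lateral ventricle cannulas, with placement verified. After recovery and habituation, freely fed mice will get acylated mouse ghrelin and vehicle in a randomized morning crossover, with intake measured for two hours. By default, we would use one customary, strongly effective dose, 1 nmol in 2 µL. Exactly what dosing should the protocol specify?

The register needs to distinguish no feeding response from any response, so the dose must give a weakened receptor a good chance to act. The HA tag could reduce surface expression or ligand potency, and the replacement sequence could lower expression. Mouse ghrelin itself is little obstacle, since it differs from human ghrelin at only two residues and shares the acylated N-terminus that activates the receptor.

The question is therefore whether the customary dose leaves enough margin. One nanomole dispersed in roughly 40 µL of cerebrospinal fluid gives about 25 µM, against a receptor normally activated at low nanomolar concentrations. Even a hundredfold loss through clearance, deacylation and tissue penetration, an illustrative allowance, would leave about 250 nM. A substantially impaired receptor should still be stimulated, and a few times more peptide would add little. Such a dose could make a partial defect look normal, but both outcomes receive the same register entry, so lower doses would not change the decision.

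The injection could also affect feeding by other routes. Des-acyl ghrelin formed after dosing, or the peptide's counterion, might alter intake independently of the receptor, but the knockouts would reveal any such stimulation, and the wild types would show whether a response remains detectable. Handling, injected volume and cannulation are shared with each animal's vehicle session. Randomized order and an ordinary washout deal with carryover from a short-lived peptide, while morning testing in fed mice keeps baseline intake low.

The risk of misclassifying the allele because only one dose was used is small. The protocol should specify 1 nmol of acylated mouse ghrelin in 2 µL and 2 µL of vehicle alone, each given once into the lateral ventricle in randomized order, with the usual washout of a few days.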